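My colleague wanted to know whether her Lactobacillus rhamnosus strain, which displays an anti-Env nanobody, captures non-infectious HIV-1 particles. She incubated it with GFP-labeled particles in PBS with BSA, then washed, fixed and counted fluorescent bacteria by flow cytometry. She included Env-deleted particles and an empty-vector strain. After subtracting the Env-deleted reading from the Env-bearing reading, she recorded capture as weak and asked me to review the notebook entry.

Your subtraction may be hiding capture. Env-deleted particles can stick to lactobacilli more than Env-bearing ones do, probably because producer-cell glycoproteins bind bacterial lectins, which BSA does not block. They then overstate background.

Repeat all four combinations with and without 50 mM methyl-α-D-mannopyranoside during binding. Expect this competing sugar to cut Env-deleted binding roughly fivefold while sparing capture. The evidence is narrow, so confirm both effects in your tubes. Then estimate nanobody-dependent capture as display minus empty-vector signal, using Env-bearing particles with sugar present.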